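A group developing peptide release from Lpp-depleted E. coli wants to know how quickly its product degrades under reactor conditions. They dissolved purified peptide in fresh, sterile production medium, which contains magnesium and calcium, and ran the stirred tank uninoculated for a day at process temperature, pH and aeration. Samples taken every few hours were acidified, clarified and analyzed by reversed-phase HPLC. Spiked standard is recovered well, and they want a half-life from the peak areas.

Peak area equals the detector response factor times the concentration times the fraction recovered during preparation, for a fixed injection volume and dilution. Areas therefore track concentration whenever recovery stays constant.

That condition can fail in reactor cultures with strong Lpp knockdown. The cells shed outer membrane vesicles that probably enclose the peptide, so its recovery can approach zero while a free spike behaves normally. Such samples need SDS solubilization and a Tricine gel.

This tank was never inoculated, so nothing in it can shed vesicles, whatever salts the medium contains. The peptide entered as free molecules, just as the spike did, and the spike is a fair test of recovery. The usual HPLC analysis applies.

Dividing each intact peak area A(t) by the initial area cancels the constant factors, giving A(t)/A(0) = C(t)/C(0). Plot the natural logarithm of this ratio against time. If the plot is straight, its slope is −k and the half-life is ln(2)/k. This describes loss in sterile medium and excludes any proteolysis that cells would add.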